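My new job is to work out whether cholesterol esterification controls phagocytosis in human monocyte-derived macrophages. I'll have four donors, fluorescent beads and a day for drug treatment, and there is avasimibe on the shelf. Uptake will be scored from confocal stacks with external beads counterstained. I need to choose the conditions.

Beads stuck to the outside are the usual worry, but the counterstain identifies those.

I'm less comfortable reading one enzyme's function from one inhibitor. If it disturbs another branch of lipid metabolism, the membrane feels both changes, while an assay of the intended product shows me just one.

In activated human CD4+ T cells, avasimibe also holds back glucosylceramide synthase, pushing membrane ceramide up and hexosylceramide down. I can't assume that macrophages respond alike, but if they do, I could blame esters for altered engulfment that comes from sphingolipids.

I'll therefore measure both lipids in plasma membranes, alongside cellular esters and free cholesterol, and check synthase activity in lysates. Each donor gets vehicle, avasimibe, eliglustat to inhibit the synthase selectively, and pactimibe, which should block esterification while sparing it. I'll match the two esterification inhibitors for ester loss at non-toxic doses. I'll credit esterification if pactimibe copies avasimibe with sphingolipids steady, and eliglustat fails to.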